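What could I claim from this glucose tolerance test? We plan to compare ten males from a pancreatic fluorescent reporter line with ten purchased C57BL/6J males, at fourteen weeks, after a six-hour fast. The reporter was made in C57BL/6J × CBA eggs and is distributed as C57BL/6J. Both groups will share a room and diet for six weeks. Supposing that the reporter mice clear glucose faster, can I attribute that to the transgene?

Best answer: Your groups are matched by strain name, but only one descends from a hybrid. Stretches of the other ancestor's chromosomes can survive backcrossing, and their effects then get credited to the one difference that everybody knows about.

I would look first at Nnt. C57BL/6J carries a deletion in this mitochondrial redox gene that has been linked to poorer insulin secretion, while most strains have it intact. K18-hACE2, another transgenic sold as C57BL/6J, can carry intact Nnt even in Jackson-derived or backcrossed colonies, probably from its mixed founding. For your reporter this is only a suspicion. If it holds, though, faster clearance could reflect background, and you might abandon a harmless reporter for disturbing metabolism.

Genotype each mouse before calling the backgrounds matched, regardless of the distributor's description. Use ear tissue and a PCR that distinguishes intact from deleted Nnt, and tabulate the results against group.

If every reporter mouse is a carrier and every control is deleted, report that transgene and background are confounded. If Nnt varies among the reporters, include it as a covariate. If all twenty are deletion homozygotes, you have excluded this explanation, although you haven't proved the line pure. To pin the effect on the transgene, compare transgenic and nontransgenic littermates of the same verified Nnt genotype.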